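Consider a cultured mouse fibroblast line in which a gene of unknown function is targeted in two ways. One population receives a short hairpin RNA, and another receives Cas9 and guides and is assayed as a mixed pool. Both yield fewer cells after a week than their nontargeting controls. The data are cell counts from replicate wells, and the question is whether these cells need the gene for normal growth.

Model each treated-to-control yield as R = G × T, where G reflects losing gene function and T reflects that reagent's side effects. Many insults slow growth, so both reagents can give low R even when G = 1. Agreement therefore cannot establish a requirement.

Measure gene loss directly in independent, sequence-verified null clones, ideally with rescue. If they grow normally, apply each reagent to nulls and parental cells. Nulls have no function left to lose, so R = T. Equally low R indicates an artifact, whereas R near 1 only in nulls fits genetic compensation.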